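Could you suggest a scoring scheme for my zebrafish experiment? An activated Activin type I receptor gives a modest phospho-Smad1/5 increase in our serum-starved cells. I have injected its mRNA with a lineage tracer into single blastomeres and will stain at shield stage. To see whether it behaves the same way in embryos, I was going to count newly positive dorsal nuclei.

Your embryos already have strong ventral phospho-Smad1/5, which your starved cells lacked. The construct could lower it by occupying type II receptors shared with BMP signaling, and dorsal counts would miss that. Score dorsal gain and ventral loss separately, comparing traced cells with untraced neighbors. If ventral signal drops, co-inject the shared type II receptor, and also inject it alone. Recovery or overshoot beyond that control's effect supports sequestration, though it could reflect a more active construct. This mechanism is extrapolated from flies, so also check for induced BMP antagonists.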